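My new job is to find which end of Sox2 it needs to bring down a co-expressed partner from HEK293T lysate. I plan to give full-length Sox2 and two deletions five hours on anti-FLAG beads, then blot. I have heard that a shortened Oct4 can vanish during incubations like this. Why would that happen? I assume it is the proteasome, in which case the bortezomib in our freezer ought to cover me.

I should separate the observation from my explanation. Oct4 missing its first 130 residues appears to be selectively lost from Expi293F lysate while it incubates with DNA beads, and MG-132 appears to stop this. The proteasome is only a candidate, because MG-132 also inhibits calpains and cathepsins. If one of those is responsible, a more selective proteasome drug could leave me unprotected. So I will use MG-132 itself.

Nobody has established whether my Sox2 deletions behave the same way, but the inhibitor is cheap and five hours is long. If a deletion disappeared, I would see little partner on the beads and blame the missing region, while my early input sample looked perfectly healthy.

First, I will dilute a 10 mg/mL DMSO stock 1:500 into every lysate, giving 20 µg/mL on top of our usual cocktail. That happens before the beads go in, and it includes the partner-only control. The dilution and binding buffers get the same concentration.

Second, to learn whether the proteins survive, I will set aside some of each lysate before dosing and run it with DMSO alone. From both versions I will take the whole reaction, beads included, at the start and end of binding, and blot for FLAG and the partner. Including the beads keeps me from mistaking capture for destruction.

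Third, I will wash all the pull-downs identically and divide bound partner by input partner. I will subtract the partner-only ratio from each, then compare constructs at similar bait recovery and below saturation. No arithmetic will restore a bait that has gone.

If everything survives in DMSO, the cocktail will do for later runs. If a deletion survives only with MG-132, I will keep it in every tube. If it fades even with MG-132, I will first try a shorter incubation or other inhibitors.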